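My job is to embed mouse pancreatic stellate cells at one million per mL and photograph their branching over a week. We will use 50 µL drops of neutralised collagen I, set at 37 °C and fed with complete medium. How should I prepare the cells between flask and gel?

Starvation is the obvious worry, but drops this small and sparsely populated are easily fed by diffusion. What gives me pause is solidifying a material around live cells, since injury during preparation can later pass for normal behaviour. T cells from the brain's outer membrane reportedly survive stimulation worse if digested out first, possibly from accumulated stress.

Stellate cells can likewise stay round and die in gelatin methacryloyl cured with LAP and 405 nm light, which is why they get N-acetylcysteine beforehand. But that damage, probably from radicals, needs an illuminated photoinitiator. My collagen assembles on warming and generates no radicals.

So I need no pretreatment. I'll harvest normally, mix the cells into cold neutralised collagen, warm the drops until set, and add medium.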